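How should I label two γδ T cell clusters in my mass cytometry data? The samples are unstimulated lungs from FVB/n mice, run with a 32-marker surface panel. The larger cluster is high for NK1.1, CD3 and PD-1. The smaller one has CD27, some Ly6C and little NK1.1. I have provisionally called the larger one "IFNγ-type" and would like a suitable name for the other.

Clusters like these arise because FVB/n mice carry more NK1.1 on CD27⁻, IL-17-biased γδ cells, reversing the association familiar from C57BL/6J. This is a property of the cells, so it applies with metal tags too. Assign your labels by CD27, without requiring NK1.1. Your smaller cluster is the IFNγ-biased one. Confirm that the larger is CD27⁻ and rename it IL-17-biased, as its strong CD3 and PD-1 suggest Vγ6⁺ cells. Surface markers only predict function, so verify both names by staining stimulated cells for IFNγ and IL-17A.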